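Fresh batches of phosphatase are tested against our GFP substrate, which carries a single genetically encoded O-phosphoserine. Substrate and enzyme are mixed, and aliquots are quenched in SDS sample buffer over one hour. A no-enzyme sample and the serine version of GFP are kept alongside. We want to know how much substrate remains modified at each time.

Use a standard Phos-tag separation. A shortened run is needed when scoring the CH2 phosphonate analog, which can sit far above the phosphoserine and serine forms and turn diffuse before they separate. This substrate carries natural phosphoserine, so there is no analog band to protect.

1. Load the time points beside the no-enzyme sample and serine GFP. These controls mark the substrate and product positions.
2. Use a run long enough to resolve the two controls fully. An early stop could leave substrate and product together and conceal the reaction.
3. Stain the gel and image within the linear range, so that intensity tracks the amount of protein.
4. Subtract background and calculate upper / (upper + lower) for each lane. This gives the fraction still phosphorylated and corrects for small loading differences.
5. Plot that fraction against time. Compare batches by their initial slopes at matched enzyme and substrate concentrations, because the reaction slows as substrate is consumed.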